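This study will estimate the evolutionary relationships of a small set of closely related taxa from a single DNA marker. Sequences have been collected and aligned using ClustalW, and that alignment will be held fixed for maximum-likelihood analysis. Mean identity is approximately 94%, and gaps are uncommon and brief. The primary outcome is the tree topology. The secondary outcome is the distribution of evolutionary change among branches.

**Primary analysis.** Gaps will be coded as missing unless the calibration below supports modeling them. A per-column indel likelihood performs well on correct alignments, but ClustalW forces some nonhomologous residues into shared columns. Assuming common ancestry and at most one insertion per column, the model misreads these as evolutionary events. At our identity, its advantage can become a deficit of a few percent. Our data lie outside the range, near 2% each for substitutions and gaps, where it may retain a narrow lead. Identity and gap content will not be taken as evidence of alignment accuracy.

**Secondary analysis.** Relative branch lengths will provisionally come from the indel model, whose advantage of roughly a tenth in normalized branch score distance can outlast alignment error. This distance compares branches after each tree is scaled to unit mean branch length.

**Gap screening.** We will record the gap-length distribution, since independent columns overcount long events. Predominantly three-base gaps or a long tail will count against the model for both outcomes, because they erode or reverse its benefit even under correct alignment.

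**Calibration.** Families will be simulated on known trees with our taxon number and sequence length, stripped of gaps, and realigned under the study settings. Parameters will be adjusted until identity and gap content agree with ours after realignment, allowing for compression. Both methods will be applied to true and realigned data. Correct-topology rates will be contrasted as 100 × (indel − missing) / max(indel, missing), with an interval from bootstrapping simulated trees. Branch scores will be compared separately.

**Decision rule.** Only realigned results will determine the method for each outcome. If the topology interval includes zero, the default stands.

**Limitations.** Small differences offer little assurance for one dataset. The defaults derive from limited simulation of one aligner and one single-residue model, and do not rank methods under structural curation, phylogeny-aware alignment, multi-residue models or joint alignment and tree inference.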